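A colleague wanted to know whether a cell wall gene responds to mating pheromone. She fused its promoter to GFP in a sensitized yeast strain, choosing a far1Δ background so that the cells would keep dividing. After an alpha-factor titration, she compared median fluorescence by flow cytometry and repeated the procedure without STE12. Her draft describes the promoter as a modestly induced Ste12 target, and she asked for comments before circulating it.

Yeast responding to pheromone contain more reporter per cell even when the promoter driving it is not induced. The observed fold change is the specific change multiplied by this general boost, which can be around three- to fourfold in sensitized backgrounds. A modest response could be explained entirely that way.

Her precautions do not settle the matter. The boost grows with pheromone concentration, can move the entire histogram, and depends on Ste12. It also persists in dividing far1Δ cells, which still shmoo. Its mechanism remains unresolved, but she can measure it directly.

What she most needs is a constitutive comparison and a correction for morphology. She should put the same GFP under the PGK1 and TDH3 promoters, at the same locus in the same background. Those strains and a reporter-free parent should accompany her test strain through every dose and time. During acquisition, she should record side scatter and make sure that shmoos survive her gating.

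For each sample, she should subtract the identically treated parent's autofluorescence to obtain F. The raw response is R = F(treated)/F(untreated). She should then divide F by side scatter, both on a linear scale, and recalculate the ratio. The constitutive strains ought to come out near one. If they do not, scatter is an inadequate correction in her conditions.

Next, she should use those strains' raw responses to estimate the boost B at each dose and time, and cross-check with R/B, propagating replicate uncertainty from both. A corrected response near one means that she has detected no specific regulation. One clearly above or below it suggests induction or repression and calls for an mRNA measurement. Her figure should show both raw and corrected responses.

Until then, the draft can describe a Ste12-dependent rise in fluorescence per cell, provided it adds that this does not distinguish promoter regulation from general reporter accumulation.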